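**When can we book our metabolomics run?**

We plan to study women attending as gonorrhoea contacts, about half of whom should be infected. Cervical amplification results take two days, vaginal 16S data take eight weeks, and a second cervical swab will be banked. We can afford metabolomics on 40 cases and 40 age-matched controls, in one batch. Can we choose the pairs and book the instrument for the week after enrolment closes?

**Best answer**

That timetable fixes the controls on one specimen's result, in a heavily exposed group, before a second source of evidence arrives. The commoner a condition is, the more of its negative results are false. An impressive detection limit doesn't prevent this, since collection can fail before the chemistry begins.

At 50% prevalence and 90–95% clinical sensitivity, about 5–9% of negatives would be infected. That is two to four of your 40 controls, which would tend to shrink metabolite differences. You could find gonococcal reads in their libraries after the budget was spent.

For chlamydia in high-prevalence cohorts, limited evidence indicates that reads in test-negative women are mostly missed infections, probably owing to sampling or low burden. For gonorrhoea this is only a suspicion, especially as 16S can confuse gonococci with harmless Neisseria. It is still reason to test such reads before dismissing them.

Book for after the sequencing, allowing perhaps two more weeks. Search all libraries, and wherever a test-negative woman has candidate reads, extract her banked swab separately for replicate gonococcus-specific qPCR. Add blanks, which should stay clean, and women negative by both methods, who should rarely amplify. Reclassify confirmed cases, record their original labels, and only then choose your pairs.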